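An interaction can depend on more than its two named participants. Take away whatever adds contacts or maintains their shape, and the assay reports too little binding.

Some proteins are tethered to membranes by a helix at one end. Researchers often delete it for yeast interaction tests, but real partners can then go undetected, possibly because the tether region positions them or forms part of their interface.

Similarly, three-subunit assemblies of gephyrin, a scaffold at synapses, make no lasting complex with truncated collybistin in simple buffer. They do when brain lipids are supplied, probably through improved gephyrin self-association. Each simplification removes a hidden contributor.

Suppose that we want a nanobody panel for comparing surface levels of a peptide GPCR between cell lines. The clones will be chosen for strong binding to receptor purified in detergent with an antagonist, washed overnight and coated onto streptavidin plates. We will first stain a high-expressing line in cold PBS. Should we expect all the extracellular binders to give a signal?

We should not. The omitted antagonist stands where the tether and lipids stood, so some extracellular clones may stay dark and be written off as cytoplasmic binders. How many cannot be predicted.

Washed receptor can yield nanobodies that need a ligand to bind cells, perhaps because traces survive into selection. It is often the purification ligand, but can be one that the clone has never met.

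1. Give every clone vehicle, the exact purification antagonist, an agonist and two antagonists differing in size and substituents.
2. Preincubate cells with 10 µM ligand for 30 minutes at 4°C, then add an equal volume of nanobody to 250 nM for an hour.
3. Keep ligand saturating, typically at 5 µM, through washes, secondary staining and acquisition.
4. Record each clone's ligand requirement, and test permeabilized cells before calling any clone intracellular.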